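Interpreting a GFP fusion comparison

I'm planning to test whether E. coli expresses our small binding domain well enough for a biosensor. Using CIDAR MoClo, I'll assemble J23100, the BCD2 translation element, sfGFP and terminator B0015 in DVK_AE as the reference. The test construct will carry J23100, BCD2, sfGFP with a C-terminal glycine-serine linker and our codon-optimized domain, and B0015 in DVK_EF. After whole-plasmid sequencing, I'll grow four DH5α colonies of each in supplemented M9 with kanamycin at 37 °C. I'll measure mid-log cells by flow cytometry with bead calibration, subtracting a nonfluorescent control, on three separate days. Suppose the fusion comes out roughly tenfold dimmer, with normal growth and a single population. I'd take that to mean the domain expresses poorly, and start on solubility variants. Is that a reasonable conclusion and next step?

Before assigning the dimness to the domain, we should line up the two plasmids and mark every difference. Translation initiation is an unlikely culprit, because both use BCD2 and begin with the same sfGFP sequence. Normal growth and a single population argue against severe toxicity or a large nonexpressing fraction. Sequencing excludes assembly errors, and calibration with background subtraction makes an instrument artefact unlikely.

The vectors, however, differ in a place that matters. DVK_AE and DVK_EF share a backbone, so copy number should be similar, but they put different four-base fusion sites immediately upstream of the promoter. J23100 is very short and begins at its minus 35 element, with no insulating sequence. That junction therefore sits where it can influence RNA polymerase binding, and the two constructs could transcribe at different rates despite carrying the same named promoter. Both would sequence perfectly, and the difference would repeat in every colony on every day. I cannot say that it would explain the whole tenfold gap, but it could contribute enough to change our judgement of the domain.

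We also need to consider the jump from dimness to insolubility. Superfolder GFP tolerates poorly folding partners, and here it is translated first, so it can remain fluorescent even when the domain aggregates. A real reduction could instead reflect degradation of the whole fusion, perhaps prompted by its new C terminus, or an unstable transcript. Solubility variants might address neither, and fluorescence alone cannot distinguish these explanations.

I would hold off on variants and make two changes. First, rebuild the fusion in DVK_AE with the same promoter part and junctions as the reference, then repeat the comparison. Second, if it remains dim, run an anti-GFP blot on soluble and insoluble fractions, starting solubility work if full-length fusion accumulates in the pellet. I am confident that the present comparison is confounded, though unsure by how much, and acting on it risks redesigning a domain that already expresses adequately.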